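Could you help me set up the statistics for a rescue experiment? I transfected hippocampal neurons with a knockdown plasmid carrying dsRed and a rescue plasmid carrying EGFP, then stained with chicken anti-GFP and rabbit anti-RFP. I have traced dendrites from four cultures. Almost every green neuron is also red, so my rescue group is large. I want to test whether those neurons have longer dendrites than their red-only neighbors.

First establish that your rescue group carries the knockdown plasmid. Some rabbit anti-RFP antibodies also bind EGFP. Neurons that received only the rescue plasmid would then look double-positive, and their healthy dendrites would mimic rescue. The evidence for this is limited and many antibodies are specific, so test yours.

1. Transfect sister coverslips with each plasmid alone. Fix, stain and image them as before, including every antibody.
2. Measure red signal in dim through bright EGFP-only neurons. If they are red, repeat without the anti-RFP primary. Loss of signal implicates that antibody.
3. If it is responsible, stain spare coverslips with a replacement that leaves EGFP-only neurons negative and detects dsRed-only neurons. Alternatively, omit anti-RFP and classify by native dsRed, which may miss weak expressers.
4. Assign groups using thresholds from those controls, tracing new neurons if you restained. Adjusting the overall overlap percentage cannot tell you which existing tracings were misassigned.

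If the controls are clean, keep your current groups. Once membership is secure, compare mean dendritic length between groups, paired by culture.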